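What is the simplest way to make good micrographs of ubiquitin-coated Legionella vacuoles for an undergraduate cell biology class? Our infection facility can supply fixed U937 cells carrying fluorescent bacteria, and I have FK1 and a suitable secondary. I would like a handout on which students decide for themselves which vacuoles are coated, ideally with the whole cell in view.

Whole cells will probably serve you well, since FK1 rings are normally visible in intact U937 cells. Do a trial batch, because this hasn't held in every lab. One group describes cytosolic staining that hid the rings, and pictures like that would teach students to call coated vacuoles bare.

Request wild-type and dotA infections fixed at 1–2 hours, with a spare coverslip for secondary antibody only. The dotA strain lacks working effector translocation and supplies your uncoated example. Stain, then photograph everything at one exposure without clipping highlights. You want plain rings around wild-type bacteria and practically none around dotA.

If the spare coverslip glows, sort out blocking or imaging. If everything is dim, including the vacuoles, check your antibody, permeabilization and infection. Only if FK1 lights up the cytosol enough to obscure the rings would I ask the facility to try isolating vacuoles from postnuclear supernatants of both infections.

As soon as the intact pair looks clearly different, print those two panels side by side with identical contrast settings.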